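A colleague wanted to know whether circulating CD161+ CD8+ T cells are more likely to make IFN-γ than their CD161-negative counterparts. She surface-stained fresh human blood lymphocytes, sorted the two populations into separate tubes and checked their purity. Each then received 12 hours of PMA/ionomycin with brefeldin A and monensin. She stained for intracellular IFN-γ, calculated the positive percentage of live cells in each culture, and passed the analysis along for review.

The sort came before the stimulation, and that settles the matter. PMA/ionomycin depletes surface CD161, apparently through internalization, so cells classified afterward by surface staining can be wrongly called negative. Such experiments call for adding clone DX12 with the cytokine antibodies after permeabilization. Here, however, CD161 status was assigned while the cells were resting, and separate cultures preserved that identity. Later loss of the marker cannot move a cell between groups. Her surface stain was appropriate, and she should compare the two IFN-γ percentages as planned.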